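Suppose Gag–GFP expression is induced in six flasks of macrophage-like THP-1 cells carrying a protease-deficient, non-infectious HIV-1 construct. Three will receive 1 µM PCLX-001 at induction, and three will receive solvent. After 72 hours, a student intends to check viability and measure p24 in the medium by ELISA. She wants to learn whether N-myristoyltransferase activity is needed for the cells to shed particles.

**1. What would her planned assay lead her to conclude?**

She would wrongly conclude that the drug promotes budding. Under these conditions, medium p24 roughly triples while particle release becomes undetectable. ELISA adds soluble antigen to particle-associated antigen, and unassembled Gag is the likely source of the increase.

**2. Would normal viability make the ELISA safe to interpret as release?**

No. Viability is normal at this dose, and the readings still diverge. Staining can also miss cells that have already lysed, so it cannot settle whether the antigen comes from living or damaged cells.

**3. What should she do?**

She should clear the media at 3,000 g for 10 minutes, then ultracentrifuge them through 20% sucrose for 1 hour at 4°C and 35,000 rpm in an SW 55 Ti. She should resuspend each pellet in 100 µl and blot 30 µl for Gag. A treated sample spiked with 4 ml of solvent-control supernatant confirms recovery. With Gag visible in the spiked and solvent lanes, she should report an empty treated lane as release below detection.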